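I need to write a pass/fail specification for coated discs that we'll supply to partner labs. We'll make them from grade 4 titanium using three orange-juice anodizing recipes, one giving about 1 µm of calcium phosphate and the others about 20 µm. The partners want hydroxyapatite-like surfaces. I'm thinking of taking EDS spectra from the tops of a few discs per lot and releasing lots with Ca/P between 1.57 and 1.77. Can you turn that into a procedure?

Your window is narrower than the difference that viewing direction can make. These coatings can read several tenths higher from the top than in polished cross-section, so your rule could scrap a mostly hydroxyapatite lot and ship one with none detectable. Base the Ca/P assessment on sections, which agree better overall with X-ray diffraction (XRD).

1. Measure a flat hydroxyapatite standard at 12 kV, and recalibrate if it is far from 1.67.
2. Set aside discs from every recipe, including lots your draft rule would fail for reading high. Record top-view spectra from several areas and thin-film XRD patterns now, because cutting destroys the discs.
3. Section them and mount in conductive epoxy. Wet grinding at 220 grit, then polishing with 9 µm diamond and 0.02 µm colloidal silica, is a workable preparation.
4. Run three line scans across each coating at 12 kV and 5,000–10,000×.
5. For the thick coatings, take three points per micrometer and calculate atomic Ca/P over the outermost 2 µm. For the thin one, use ten points per micrometer over the outermost 0.5 µm, bearing in mind that the beam also samples outside that window.
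6. Put both ratios on the certificate. Top-view spectra may blend different depths, or wet polishing may strip calcium-rich residue that your partners' discs will still carry. Comparing the views cannot tell these possibilities apart.
7. If a recipe's two views agree within scatter, allow top-view testing for its later lots. Keep sectioning the others, because one recipe's agreement doesn't clear the rest.

Don't carry your narrow window over automatically. The absolute accuracy of section ratios isn't established, and a mixed-phase coating can read low despite containing hydroxyapatite. Set your limits from the section values of lots with acceptable XRD patterns, and label a lot as hydroxyapatite only when XRD supports it.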